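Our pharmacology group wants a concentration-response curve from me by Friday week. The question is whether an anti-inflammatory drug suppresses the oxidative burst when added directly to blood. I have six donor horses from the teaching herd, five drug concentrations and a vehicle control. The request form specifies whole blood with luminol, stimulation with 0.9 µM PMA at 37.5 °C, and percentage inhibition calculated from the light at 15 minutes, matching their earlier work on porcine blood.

The 15-minute endpoint worries me. In a pig it lies near the summit, whereas in horse blood treated this way the summit comes at about 50–60 minutes. I'd be dividing one early, submaximal signal by another, and a drug that only postponed the burst could appear strongly inhibitory.

My first job is therefore a time course with vehicle and the top concentration in a few donors, plus controls without PMA. I'll use blood under 30 minutes old, keep it dark and warm, and measure every 5 minutes for a minimum of 90. Any trace that hasn't turned down means extending the run. That check is essential, because the horse estimate rests on little evidence and the drug might shift it further.

Then all concentrations get that same full duration. I'll correct for neutrophil counts and compare complete traces, allowing for donor and serial correlation. For the requested percentage, I'll use 100 × (1 − drug area / vehicle area) within each donor, and list time to peak alongside it so that any delay is visible.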